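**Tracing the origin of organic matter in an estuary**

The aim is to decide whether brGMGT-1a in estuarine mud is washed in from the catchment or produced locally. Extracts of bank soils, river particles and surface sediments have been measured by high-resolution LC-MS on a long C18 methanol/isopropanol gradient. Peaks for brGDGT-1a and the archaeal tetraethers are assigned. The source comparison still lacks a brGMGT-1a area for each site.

**Remedy.** Start with m/z 1019.994 immediately after brGDGT-1a, where paired maxima are expected about 0.4 and 0.7 minutes behind it. Searching earlier, by analogy with bridged archaeal lipids, risks false absences that would wrongly exclude a source. Sum both peaks once MS/MS shows suppressed loss of a whole alkyl chain, which distinguishes the target from brGDGT-1b of identical formula. The timing is known from only one method, so check it with a characterised extract and inspect the entire trace before declaring any site negative.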